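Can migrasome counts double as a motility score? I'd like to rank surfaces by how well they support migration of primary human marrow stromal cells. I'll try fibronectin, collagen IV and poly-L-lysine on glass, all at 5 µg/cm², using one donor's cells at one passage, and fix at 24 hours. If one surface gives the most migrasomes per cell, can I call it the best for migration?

Best answer: Donor variation is the usual objection, but every surface gets the same donor's cells.

The weak point is inferring an activity from something it leaves behind. That requires the trace to have no other substantial source. Otherwise, a condition favouring the other source earns credit for activity that never occurred.

Your trace is the migrasome, and its other source is edge retraction in stationary cells. You could award first place to a surface on which the cells hardly travel.

Expect poly-L-lysine to give more migrasomes per cell than either protein, probably because it grips fibres more tightly. Those migrasomes appear to come mostly from stationary cells, though that observation is only qualitative. The best surface for migrasome yield therefore need not be the best for movement. Track live cells by time-lapse to rank migration, then fix at 24 hours, count around each whole cell, and report yield as a separate measurement.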